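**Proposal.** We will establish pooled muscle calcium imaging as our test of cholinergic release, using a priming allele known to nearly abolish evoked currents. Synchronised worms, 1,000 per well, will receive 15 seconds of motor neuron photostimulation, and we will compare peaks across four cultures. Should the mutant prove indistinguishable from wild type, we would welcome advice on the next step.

**Review.** Most readers would suspect too mild an allele, but its nearly absent currents dispose of that. My concern is that the measurement lies downstream of the defect, where a remnant of activity may buy a complete response. Badly impaired bacterial sensor kinases can control a cellular reporter normally for that reason, however many replicates are run.

Your residual release could similarly yield a full calcium peak, probably aided by more excitable muscle, and you might discard a usable assay.

Severe priming defects can spare the peak yet bring on fatigue sooner, presumably as usable vesicles run out. Extend illumination to about 120 seconds, remove the blue-light offset, and express each trace as a fraction of its own maximum. Then subtract the wild-type curve from the mutant's. Expect the difference to turn negative after roughly 20–25 seconds, and score that decline.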